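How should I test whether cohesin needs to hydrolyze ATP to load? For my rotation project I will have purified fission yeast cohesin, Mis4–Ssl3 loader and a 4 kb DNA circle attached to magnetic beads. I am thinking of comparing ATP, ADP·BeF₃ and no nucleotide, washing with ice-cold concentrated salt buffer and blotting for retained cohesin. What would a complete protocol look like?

Keep those three reactions, but add a stability test after washing. With ADP·BeF₃, cohesin and loader encircle DNA in an intermediate state that survives cold salt, making hydrolysis look unnecessary.

Blot a third of each sample straight away. Put another third in high salt at 32°C for 60 minutes; 500 mM NaCl is a sensible first choice. Leave the remainder in identical buffer on ice for that hour. Then compare what the beads retain. The warm hour strips off the intermediate, whereas cohesin loaded with ATP remains. Score only the signal that outlasts warming as stable loading.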